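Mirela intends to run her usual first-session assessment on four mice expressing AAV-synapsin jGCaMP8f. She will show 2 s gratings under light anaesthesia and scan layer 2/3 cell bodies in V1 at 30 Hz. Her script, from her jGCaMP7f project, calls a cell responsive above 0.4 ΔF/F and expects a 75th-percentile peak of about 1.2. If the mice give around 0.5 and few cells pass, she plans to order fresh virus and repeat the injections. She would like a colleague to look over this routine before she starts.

The routine would send Mirela back to surgery over normal recordings. Under these conditions, jGCaMP8f gives about 0.4 times the jGCaMP7f peak ΔF/F at the 75th percentile, so her 1.2 corresponds to roughly 0.5. Its larger single-spike response does not carry over to gratings. Fresh virus would still encode the same indicator.

The essential repair is to change the reference. She needs control mice expressing 8f from an established preparation, recorded with her gratings at 30 Hz. For every cell, she should take the peak ΔF/F at its preferred stimulus, then find the 75th percentile across all cells. Baseline estimation, neuropil correction and cell inclusion must stay consistent across the old data, the controls and her four mice.

She should then compare the control value with 1.2. If they disagree, as expected, the first thing to try for updating her script is multiplying 1.2 by an indicator ratio measured at the same stimulus and frame rate. The verdict on her animals should rest on the 8f controls.

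Her responsiveness rule needs replacing too, since a floor of 0.4 rejects many real 8f responses. A one-way ANOVA at P < 0.01 for increased fluorescence during stimulation is a workable substitute. By that criterion, 8f and 7f give similar responsive fractions.

If she is tempted to scan faster, she can test whether sampling matters by recording at about 120 Hz and comparing peaks with those from every fourth frame. Blank periods need identical treatment, because noise inflates maxima. A substantial drop beyond that noise effect makes faster imaging worth trying, while little change means sampling is not the main cause.

For the present assessment, she should stay at 30 Hz and hold the virus order. Expect the controls to give around 0.5, and keep all four mice if they fall within that group's range.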